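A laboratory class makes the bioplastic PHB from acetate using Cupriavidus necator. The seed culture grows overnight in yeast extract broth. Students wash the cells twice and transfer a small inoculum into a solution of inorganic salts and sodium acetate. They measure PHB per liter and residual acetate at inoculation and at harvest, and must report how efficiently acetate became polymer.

**1. What is the customary calculation, and where can it fail?**

One divides product formed by acetate consumed. This credits acetate with everything, including product made from other nutrients. In E. coli engineered to make acetoin and butanediol, for example, 5–10 g/L yeast extract can account for almost the whole titer. Subtracting an acetate-free culture uncovers this, but the cure there is a defined medium with vitamins and about 0.9 g/L aspartate, preferably with a host lacking ldhA and adhE.

**2. Does the overnight broth create that difficulty for this class?**

It does not. Washing removed the broth, so acetate is the only organic substrate in the production flasks. The small inoculum brings little carbon, and any polymer it already held is captured by the first measurement. Nothing needs replacing, and adding aspartate would only introduce a second carbon source.

**3. What should the students report?**

They should use the ordinary formula, yield = (final PHB − initial PHB) / (initial acetate − final acetate). With all concentrations in g/L, this gives grams of polymer per gram of acetate.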